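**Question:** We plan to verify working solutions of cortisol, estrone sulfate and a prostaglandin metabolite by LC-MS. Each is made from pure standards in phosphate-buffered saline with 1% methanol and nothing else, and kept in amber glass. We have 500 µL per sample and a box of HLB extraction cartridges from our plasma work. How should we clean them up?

**Best answer:** Cleanup means throwing part of a sample away, so ask what could hold your target in that part. Whatever stays there makes the total read low. Stained bacterial films, for instance, can keep dye through an ethanol extraction, so the liquid understates their staining.

In plasma, the likely holder is protein, which probably takes bound analytes down when precipitated. That is why a plasma panel benefits from brief proteinase K digestion before zinc sulfate and methanol are added.

Your solutions, however, contain no protein. There is nothing to digest and no protein pellet to discard, so ordinary desalting is the right preparation. Add internal standards, load onto conditioned HLB, wash with water and then 5% acetonitrile, and elute with acetonitrile.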